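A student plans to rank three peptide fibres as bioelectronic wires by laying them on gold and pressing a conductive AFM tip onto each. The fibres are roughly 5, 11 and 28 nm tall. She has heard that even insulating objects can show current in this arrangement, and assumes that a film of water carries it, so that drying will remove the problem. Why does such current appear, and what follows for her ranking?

Rank only those fibres that hold the tip at heights where a known insulator and a known conductor give clearly different readings. On some setups the two overlap up to about 20 nm, roughly ten times the reach of tunnelling, and they do so even after drying. Her remedy is therefore insufficient, and water cannot be assumed to be the explanation. Charge may leak between tip and gold by some route, or perhaps part of the loaded tip touches the gold while the height reading still implies a gap. The procedure follows without choosing between these suggestions.

The amplifier records all current reaching it. Write the slope of a sweep near zero bias as

G(measured) = G(fibre) + G(background),

where the last term is whatever would register with an insulator in the fibre's place. One sweep gives only the sum. It can be assigned to the fibre when the background is negligible, and that depends on tip height. It also differs from lab to lab, with some finding almost none at a few nanometres, so she has to measure her own.

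First, she should sweep insulating particles as tall as each fibre, keeping tip, force and substrate unchanged. A failed tip also gives zero, so bare gold must conduct before and after. An insulator at the noise then makes background current unlikely at that height.

If the insulator passes current, she should measure insulating and conducting particles from below 5 nm to well above 28 nm. For every sweep, fibres included, she records the contacting tip's height above the gold. She then plots slope against height, with bare gold as the ceiling, and finds the height beyond which the insulator stays silent and the conductor stays high.

Should that be near 20 nm, she should classify only the tallest fibre, qualitatively, and leave the other two unranked however much current they show.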